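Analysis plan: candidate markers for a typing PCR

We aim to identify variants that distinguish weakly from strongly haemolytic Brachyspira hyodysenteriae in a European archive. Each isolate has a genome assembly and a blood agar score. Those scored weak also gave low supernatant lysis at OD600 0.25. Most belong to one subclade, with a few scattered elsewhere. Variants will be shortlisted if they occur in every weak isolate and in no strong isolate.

Weak labels will be verified at higher density before any variants are filtered. Some strains become strongly haemolytic only in denser cultures and can carry the variants typical of strong isolates. Under our perfect-separation rule, one such isolate labelled weak could eliminate a useful marker.

Retesting will begin with the scattered isolates and a subclade member. Independent cultures, including strong and weak controls, will be harvested within 0.05 of OD600 0.25 and 0.55. Lysis of washed sheep erythrocytes will be calculated from absorbances as 100 × (sample − broth)/(detergent − broth), with saturating supernatants diluted. Because 0.55 is provisional, rising activity will prompt a later harvest.

The weak group will contain only isolates clearly below the matched strong reference at both densities, allowing for control spread and multiple testing. Those that catch up will be flagged and counted as strong. Candidates lacking the later measurement will remain unresolved. Genotype will never determine a label, since that would be circular.

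We will run the filter with and without flagged isolates. Markers confined to one lineage may simply reflect ancestry.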